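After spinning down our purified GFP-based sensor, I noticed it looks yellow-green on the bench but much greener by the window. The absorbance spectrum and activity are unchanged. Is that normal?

Yes, that's normal, and with the spectrum and activity unchanged there is nothing to fix. The colour you see is a mixture of two effects:

1. The protein absorbs blue light, so the light passing through the solution looks yellowish.
2. It re-emits some of that energy as green fluorescence, at around 510 nm.

Daylight is usually brighter and richer in blue, violet and near-UV light than indoor lighting, so it excites more fluorescence and the green wins. Under warm room lights, the yellow is more obvious. Viewing angle matters too, so the same tube will look yellower against white paper and greener when lit from the side against something dark.

Carry on as planned, keeping the tube on ice and out of direct sun to avoid bleaching and warming. For longer storage, snap-freeze small aliquots and keep them at −80 °C.

The effect is also handy during purification, since a blue LED torch and an orange filter will quickly show whether your protein is in the pellet, on the column or in a fraction.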